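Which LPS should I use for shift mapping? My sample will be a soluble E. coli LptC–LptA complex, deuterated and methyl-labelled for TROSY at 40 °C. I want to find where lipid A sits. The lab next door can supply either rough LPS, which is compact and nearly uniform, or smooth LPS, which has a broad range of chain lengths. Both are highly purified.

Best answer: People will worry about the size of the complex, but your labelling and TROSY already address that.

Your choice involves trimming a ligand down towards the part that binds. If the discarded portion is what keeps it dispersed in water, the tidier molecule may hardly reach the protein at all.

In LPS, that portion is the O-antigen. Without it, rough LPS can show no binding to E. coli transport proteins even with detergent, so you could miss the site entirely.

Take the smooth preparation, and handle its mixed lengths by dosing in mg/mL. A suitable buffer is 50 mM phosphate, pH 8, with 150 mM NaCl and no detergent. Start around 0.1 mg/mL and check that intensities survive each addition, since whole domains of some other proteins fade at 0.2–0.5 mg/mL, probably from sticking to micelles. If yours hold, aim for about 0.8 mg/mL. Going by the one serotype used so far, you should get small shifts that never saturate. Plot them on the whole complex, because the site may span subunits.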